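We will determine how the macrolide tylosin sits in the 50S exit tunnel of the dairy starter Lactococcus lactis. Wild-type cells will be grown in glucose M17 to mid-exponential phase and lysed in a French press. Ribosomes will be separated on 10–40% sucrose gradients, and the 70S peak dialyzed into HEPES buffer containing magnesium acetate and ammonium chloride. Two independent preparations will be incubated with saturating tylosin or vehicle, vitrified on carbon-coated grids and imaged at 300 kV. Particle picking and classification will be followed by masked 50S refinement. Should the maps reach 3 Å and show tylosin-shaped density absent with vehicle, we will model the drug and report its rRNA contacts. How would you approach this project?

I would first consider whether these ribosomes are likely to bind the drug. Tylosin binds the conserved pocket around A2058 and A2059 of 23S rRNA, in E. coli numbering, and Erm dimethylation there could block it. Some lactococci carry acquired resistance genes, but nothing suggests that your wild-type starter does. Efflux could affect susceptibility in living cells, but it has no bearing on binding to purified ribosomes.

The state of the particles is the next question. L. lactis forms 100S dimers through its long hibernation promoting factor, and any 70S ribosomes carrying that factor could pair after fractionation. I would therefore allow for dimers even from growing cells, and ask whether they could distort this result. They cause trouble when a 70S fraction is treated as dimer-free, or when a flexible pair is refined as one object. Here the target is the 50S tunnel, far from the 30S–30S contact, and masked 50S refinement removes the effect of that flexibility.

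Retained nascent chains might obstruct some tunnels, but saturating tylosin should fill the available sites. A peptide is also unlikely to be mistaken for the drug, because it would appear in the vehicle maps too. At 3 Å, the lactone ring and sugars should be distinctive enough to establish the pose, with hydrogen bonds inferred from geometry.

I would go ahead as planned, centering picks on single ribosomes. Matching drug-dependent density in both preparations would justify modeling tylosin and reporting its rRNA contacts.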